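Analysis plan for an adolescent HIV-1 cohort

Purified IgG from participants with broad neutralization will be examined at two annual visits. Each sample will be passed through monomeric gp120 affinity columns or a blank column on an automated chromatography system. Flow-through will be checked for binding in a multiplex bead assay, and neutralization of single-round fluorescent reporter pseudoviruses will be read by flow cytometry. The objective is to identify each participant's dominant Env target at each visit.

Primary analysis. Every sample will be tested against single and double N332-supersite glycan knockouts, regardless of its behavior on the columns. Double knockouts allow for antibodies that use neighboring glycans. Because potency is expressed as a concentration, fold loss will be mutant IC50 divided by parental IC50. Dependence will require losses in more than three backgrounds, preferably across subtypes.

Rationale. Columns, like beads, remove only antibodies that bind the immobilized preparation. Up to roughly half of broad N332 responses may largely pass through, so assignment by elimination would inflate the apex, interface and gp41 categories.

Depletion. Samples will receive three or four passes, separately for gp120 from several strains they neutralize. Effects across a cross-clade panel will be defined as treated-to-control IC50 ratios above two, based on input IgG concentration. Weak depletion will count only against the CD4-binding site, and provisionally. Strong depletion will not exclude the apex or interface.

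Other mutants. Positions 160, 166, 169 and 171 will be tested concurrently, because apex responses need not depend on N160. Unexplained activity will prompt interface mutants. Reduced neutralization of pseudovirus made with kifunensine will indicate glycan involvement without assigning a site.

Confirmation. Membrane-proximal activity will require peptide competition against HIV-1 strains. CD4-binding-site activity will require competition of neutralization by a resurfaced core, or blocked adsorption with a non-broad antibody to that site. Neither HIV-2 chimera neutralization nor core binding will suffice.

Assignment. Calls will rest on median fold loss and the fraction of viruses affected, with all assays reviewed together. Consistent knockout effects will take precedence over absent depletion. Mixed and undefined calls will be allowed.

Limitations. Findings on poorly depleted N332 responses vary among laboratories and may not extend to narrow responses. Analysts must therefore cross-tabulate column and knockout results at each visit. Since mutations can alter Env conformation, epitopes will remain inferred until antibodies are isolated.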